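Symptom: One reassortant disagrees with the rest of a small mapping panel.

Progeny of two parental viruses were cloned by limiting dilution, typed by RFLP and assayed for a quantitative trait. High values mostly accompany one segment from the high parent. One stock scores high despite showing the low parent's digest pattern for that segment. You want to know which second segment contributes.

Such a result can arise when several particles seed one well and the digest reveals only one population. The overlooked version can be plentiful enough to show in Sanger traces, which generally require about 15–25%. Mutations outside the restriction sites also go unseen. Check both possibilities before proposing a second segment.

1. Most importantly, sequence all segments of the assayed passage and your own parental stocks. Both alleles at several positions in one segment indicate a mixture. Read the traces, since a consensus can conceal this, and record any nonparental changes.
2. Pick fresh plaques, then type and assay several. Disagreement suggests mixture, whereas agreement still allows a shared mutation.
3. For an additive readout, calculate the hidden share required: f = (observed − low)/(high − low). Use linear parental values and the observation's lower confidence bound. Reject mixture only if f clearly exceeds the detection limit measured with known parental blends.

How often stocks are mixed is poorly established. Propose another segment only if verified, independently derived clones reproduce the exception.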